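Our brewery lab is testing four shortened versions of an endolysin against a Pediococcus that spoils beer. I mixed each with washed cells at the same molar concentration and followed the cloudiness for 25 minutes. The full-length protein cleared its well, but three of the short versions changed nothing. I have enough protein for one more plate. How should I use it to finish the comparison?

Lysis curves can be S-shaped, with an impaired enzyme showing nothing for over an hour before clearing cells rapidly. Your three flat versions may therefore be active, and only a longer run will tell.

Repeat the plate for at least three hours, continuing until declines level off. Correct against enzyme-free cells, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where optical density falls from A1 to A2 with midpoint t0 and width τ. Report lag, t0 − 2τ, separately from maximal rate, (A1 − A2)/(4τ), alongside the full-length protein.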